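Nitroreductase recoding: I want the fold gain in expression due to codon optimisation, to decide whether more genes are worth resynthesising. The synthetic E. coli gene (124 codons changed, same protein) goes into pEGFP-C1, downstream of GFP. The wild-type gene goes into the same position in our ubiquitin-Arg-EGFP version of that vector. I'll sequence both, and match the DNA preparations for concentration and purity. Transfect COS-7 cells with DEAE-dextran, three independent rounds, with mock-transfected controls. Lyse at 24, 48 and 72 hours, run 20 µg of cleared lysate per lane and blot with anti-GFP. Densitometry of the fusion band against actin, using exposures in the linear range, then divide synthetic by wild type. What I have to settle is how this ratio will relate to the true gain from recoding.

At first sight, synthetic divided by wild type should give the gain from recoding. The nitroreductase sequence is the same at the protein level, both fusions are detected through GFP, and DNA quality, loading and exposure are controlled.

However, band intensity depends on degradation as well as synthesis, and the two vectors differ in exactly that respect. Ubiquitin is rapidly cleaved from ubiquitin-Arg-EGFP, exposing an N-terminal arginine that targets the protein to the proteasome by the N-end rule. The wild-type fusion will probably have a half-life of roughly minutes to an hour or two, while the ordinary EGFP fusion should last many hours. This alone could produce a difference of roughly tenfold or more, even if recoding did nothing. Because the ubiquitin is removed, the bands will run at nearly the same size and give no warning.

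Actin normalisation and repeat transfections cannot remove this bias. The time course will not rescue it either, since the stable fusion keeps accumulating, and the wild-type band may be too faint to quantify. Proteasome inhibition would give only a partial correction.

The ratio will therefore overstate the true gain, probably by a large and unknown factor, and cannot justify resynthesising more genes. I need to move the wild-type gene into ordinary pEGFP-C1 with the same junctions, so that only the codons differ, and then run the comparison as planned.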